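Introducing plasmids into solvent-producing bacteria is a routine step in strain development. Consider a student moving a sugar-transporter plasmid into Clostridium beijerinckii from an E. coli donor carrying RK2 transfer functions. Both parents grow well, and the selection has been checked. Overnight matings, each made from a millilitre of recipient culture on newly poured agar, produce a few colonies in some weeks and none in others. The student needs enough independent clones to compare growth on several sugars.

Ordinary practice keeps plates fresh and sealed, but retained water can suppress RK2 transfer, probably by weakening cell contact. Small cultures make rare transfers scarcer still. Instead, dry plates unsealed for one to two days at 37 °C and equilibrate them anaerobically. Concentrate about 40 mL of each partner into a combined 100 µL, spread it, and let it dry completely during unbagged anaerobic incubation overnight. This guidance rests on limited work in C. ljungdahlii, so check it in other species by mating equal cell numbers on fresh and dried agar.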